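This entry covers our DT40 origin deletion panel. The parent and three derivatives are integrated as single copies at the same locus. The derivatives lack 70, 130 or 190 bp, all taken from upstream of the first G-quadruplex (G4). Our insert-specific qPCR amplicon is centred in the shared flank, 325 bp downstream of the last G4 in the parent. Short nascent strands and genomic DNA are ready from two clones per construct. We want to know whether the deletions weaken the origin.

A shared amplicon misleads when an edit changes its distance from the G4 motifs, because it then samples another part of the nascent strand peak. These deletions all lie upstream, so the distance remains 325 bp throughout. Use the existing pair for the whole panel.

1. Run a standard curve on genomic DNA from each line, so that quantities take amplification efficiency into account.
2. Measure the shared amplicon in every nascent strand preparation. It occupies the same position relative to the motifs, so the readings are directly comparable.
3. Measure a strong endogenous origin in the same preparation, and express the insert's signal relative to it, allowing for copy number. This controls for differences in strand recovery.
4. Measure a site about 5 kb away, which shows how much signal is background.
5. Compare each derivative with the parent, keeping both clones visible, since one clone may be atypical. Read a reproducible drop as reduced initiation at this site, and report it without any adjustment for deletion length.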